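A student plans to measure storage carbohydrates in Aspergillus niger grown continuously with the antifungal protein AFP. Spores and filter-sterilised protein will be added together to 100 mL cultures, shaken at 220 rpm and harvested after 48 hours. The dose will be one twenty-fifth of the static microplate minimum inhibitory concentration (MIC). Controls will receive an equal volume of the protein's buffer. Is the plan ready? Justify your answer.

Model answer: Buffer effects are an obvious concern, but the matched controls account for them. The untested assumption is that potency carries over between culture formats. Because inhibition depends on growth conditions, altering several together can move the effective range considerably.

Here a static measurement sets a shaken dose, so the student may overdose and have nothing to extract. This is a suspicion drawn from AfpB, which, added at inoculation, can halt Penicillium digitatum in strongly shaken flasks near MIC/60 and cut biomass about 95% at MIC/130, notwithstanding richer medium and more spores. That unexplained shift supplies no conversion factor for AFP.

The plan therefore needs a pilot in the final 100 mL format, with identical medium, inoculum, shaking and duration. The student should weigh an untreated control and a twofold series from MIC/16 to roughly MIC/1,000, widening it until partial growth is bracketed, then select a reproducible dose that leaves enough mycelium.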